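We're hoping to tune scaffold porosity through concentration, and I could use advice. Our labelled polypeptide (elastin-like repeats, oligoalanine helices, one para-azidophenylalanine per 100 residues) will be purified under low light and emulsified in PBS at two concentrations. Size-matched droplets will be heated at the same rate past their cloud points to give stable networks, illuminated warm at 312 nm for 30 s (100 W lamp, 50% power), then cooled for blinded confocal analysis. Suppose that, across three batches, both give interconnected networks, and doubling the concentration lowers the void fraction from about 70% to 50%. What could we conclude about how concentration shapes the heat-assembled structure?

Above the cloud point, the elastin-like repeats phase-separate while the oligoalanine helices associate, arresting coalescence and leaving a porous network. Ultraviolet light converts the aryl azides into short-lived intermediates that bond to neighbouring chains, so the structure survives cooling.

For that fixation to explain your difference, it would have to raise the polymer-rich fraction from 30% to 50%, equivalent to shrinking the network's overall volume by roughly 40% at one concentration only. That is implausible with one reactive residue per hundred, joining chains already in contact within a stable network. Both samples also have the same azide content per chain and the same brief exposure.

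You can therefore conclude that concentration controls the porosity of the heat-assembled network over this range. Doubling it fills more of each droplet with the polymer-rich phase, about 1.7 times as much, and lowers the void fraction by 20 percentage points while preserving interconnection. With droplet size and heating rate matched and three batches agreeing, concentration is a practical way to tune your scaffolds.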